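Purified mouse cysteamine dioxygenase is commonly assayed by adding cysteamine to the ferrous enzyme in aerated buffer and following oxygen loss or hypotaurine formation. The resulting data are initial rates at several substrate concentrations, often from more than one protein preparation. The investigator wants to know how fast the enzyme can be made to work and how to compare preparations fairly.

Each measured rate follows v = kcat[E][S]/(KM + [S]), where [E] counts only ferrous enzyme. Both constants depend on what happens after substrate reaches the iron. Cysteamine can attach through its thiolate alone or, productively, through thiolate and amine together. A medium that favors the second arrangement can therefore change the constants themselves.

Concentrated glycerol appears to do this. At 55%, kcat rises about two and a half times while KM falls to a little over a third. Saturated rates gain only the first factor, but rates well below KM gain both, or about sevenfold. Plain buffer thus understates attainable activity, and unequal glycerol can make identical preparations look different. The procedure follows from this.

1. Use a high concentration, because low percentages achieve little. For 1 mL at 55% by volume, mix 688 µL of 80% glycerol, 40 µL of 0.5 M HEPES at pH 8, 50 µL of 1 M NaCl, and water, reserving room for enzyme and substrate. Include storage glycerol in the total.
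2. Make no substitutions, because the activation is specific. Sucrose, PEG-200, BSA, taurine and glyceraldehyde inhibit. Check reductants and chelators separately.
3. Mix fully, equilibrate with air at 25 °C, and aerate gently to offset slower oxygen transfer.
4. Add enzyme, followed by fresh cysteamine. Well below KM, choose sampling times from the half-life, 0.693/((kcat/KM)[E]), which is roughly twenty minutes for 1 µM enzyme in this mixture.
5. Measure initial rates at 0, 40 and 55% with enzyme-free controls at your working substrate concentration, and retain the best condition.
6. Verify hypotaurine formation, since oxygen uptake can be uncoupled. For mass spectrometry, dilute and calibrate at each glycerol level.
7. Match glycerol across all kinetics and spectra being compared.

The checks matter because the evidence is narrow and the mechanism is inferred mainly from nitric oxide complexes. Ferric ADO will not reveal the effect. Other species and concentrations above 55% need testing, and peptide substrates probably gain little.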